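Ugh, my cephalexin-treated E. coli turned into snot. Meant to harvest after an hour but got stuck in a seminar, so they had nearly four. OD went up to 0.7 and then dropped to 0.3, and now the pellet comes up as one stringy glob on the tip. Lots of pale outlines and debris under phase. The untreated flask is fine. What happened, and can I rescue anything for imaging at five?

They lysed. Cephalexin blocks division, and after prolonged exposure the filaments burst, which explains the falling OD. The pale outlines are empty envelopes and the snot is released DNA. I'd start again, since any survivors will be too damaged to represent a one-hour treatment.

- With two hours or more, dilute the healthy untreated culture into warm medium to OD 0.05 to 0.1. Grow for 30 to 45 minutes, then give it your usual cephalexin dose for an hour.
- With only 60 to 90 minutes, dilute to about 0.1 and add the drug immediately. Expect shorter filaments if the flask has reached stationary phase. You can skip harvesting and spot them straight onto an agarose pad.
- With less time, try salvaging the glob with DNase I at about 20 µg/mL plus 5 mM magnesium chloride in EDTA-free buffer for 10 to 15 minutes. Spin at around 1,500 g and resuspend with a cut tip. Any intact, phase-dark filaments will do for setting up the microscope, but not for measurements.

Keep some diluted culture untreated as your control, and check the treated one under phase at 40 minutes. If you only need morphology and might get held up again, fix the cells at the hour with 2 to 4% formaldehyde.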